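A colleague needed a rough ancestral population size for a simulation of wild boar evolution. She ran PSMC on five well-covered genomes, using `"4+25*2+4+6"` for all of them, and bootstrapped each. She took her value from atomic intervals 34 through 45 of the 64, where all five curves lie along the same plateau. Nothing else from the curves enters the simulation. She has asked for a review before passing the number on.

The point to check is whether using one interval pattern for all five boars could have distorted her number. That choice matters when someone interprets the recent end of a PSMC curve. A single young interval can be greatly inflated there, and subdividing the first interval may repair one individual's curve while spoiling another's. Such work calls for running the unsplit and both split patterns, then selecting for each genome.

Her estimate, however, comes from atomic intervals 34 through 45. The alternative patterns subdivide only the first four, and they group her part of the time axis exactly as before. Her plateau also extends over several separately estimated sizes and appears in every animal, so it does not resemble an isolated recent spike. Selecting patterns individually would refine a part of the curve that she never uses.

Her routine analysis is appropriate, and she can pass the value on with its bootstrap range. She should record the pattern and the assumed mutation rate, since the size estimate scales inversely with that rate.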